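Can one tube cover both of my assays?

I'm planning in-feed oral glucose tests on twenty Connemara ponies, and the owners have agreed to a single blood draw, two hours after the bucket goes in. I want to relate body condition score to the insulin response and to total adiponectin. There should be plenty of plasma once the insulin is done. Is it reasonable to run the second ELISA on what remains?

Yes, use the remaining plasma. What decides it is that your second assay measures total adiponectin, which shows no detectable change two hours into the in-feed test.

Sharing that tube causes trouble when the target is the high molecular weight (HMW) form, or the ratio of HMW to total. Taking horses and ponies together, median HMW adiponectin runs roughly 20–50% higher at two hours, so a low resting concentration can be missed. People measuring that form need blood from before the meal. Your question involves neither HMW nor the ratio, so you have no reason to ask the owners for another needle.

Run the test in the usual way. Note when each pony is offered its bucket, collect at two hours, and separate the plasma. Freeze it in two aliquots so that each assay gets a freshly thawed portion, and state the collection time and the analyte in your methods. Then measure insulin and total adiponectin from that one draw and relate both to body condition as you planned.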